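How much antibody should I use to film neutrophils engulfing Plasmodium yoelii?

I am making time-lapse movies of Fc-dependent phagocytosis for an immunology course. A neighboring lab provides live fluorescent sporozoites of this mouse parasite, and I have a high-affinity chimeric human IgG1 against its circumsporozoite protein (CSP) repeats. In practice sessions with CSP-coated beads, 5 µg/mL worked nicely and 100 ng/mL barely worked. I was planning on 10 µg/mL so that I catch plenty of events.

Your dose comes entirely from beads, which can greatly understate what a potent CSP antibody does on a living parasite. A few ng/mL may give plenty of engulfment. At 10 µg/mL, the antibody itself may kill sporozoites, and you could end up filming the disposal of dead ones.

Before booking the microscope, try six fivefold dilutions starting at 125 ng/mL, alongside an antibody-free well. Give about 10,000 sporozoites 25 minutes with antibody at 37°C, centrifuge them with as many neutrophils, and score uptake 25 minutes later. Dilute further if every dose works equally well. Go higher only if uptake is still increasing at the top.

Film at the lowest dose that gives frequent events, after checking that parasites survive it without neutrophils. Carry the same volume, parasite number and parasite source into the imaging chamber, since so little antibody is easily used up. An Fc-silent variant should show only background uptake.

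Support for this range is limited and may not extend to your species and antibody, so let the pilot decide.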